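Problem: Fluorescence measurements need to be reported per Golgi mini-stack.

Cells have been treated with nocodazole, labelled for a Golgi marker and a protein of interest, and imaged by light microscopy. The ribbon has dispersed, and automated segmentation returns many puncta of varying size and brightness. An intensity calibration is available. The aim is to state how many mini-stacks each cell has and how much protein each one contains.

Estimate the number of stacks in every punctum from its length, and normalize by the stack total. Dispersal can leave stable pairs that pass size filters and resist watershed splitting. With a paired fraction f, the mean per punctum is too high by a factor of 1 + f. In endothelial cells, allow for roughly half being pairs, which raises apparent content 1.5-fold and lowers counts by a third. Medians are unreliable too, because the population is mixed.

1. Draw masks from the independent Golgi marker, keeping touching partners in one mask.
2. Record the long axis L and the integrated intensity minus background. Examine bent shapes, as partners often join at an angle.
3. Determine the length l of one stack, preferably by electron microscopy under your conditions. For endothelial cells, begin at 0.6 μm. Deconvolve or use size standards, since blur distorts length.
4. Calculate n = max(1, round(L/l)). Review anything above two for crowding or incomplete dispersal.
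5. Convert signal to molecules. Within each cell, the mini-stack count is Σ n, and content per mini-stack is Σ molecules / Σ n over the same masks.
6. State the paired fraction you measured with the result.

To validate the answer, compare it with an estimate from single stacks alone. Pairs should be about twice as bright. If they are not, suspect misclassification or different composition and present the classes separately. Short puncta with double intensity may be pairs pointing along the optical axis. Repeat the analysis with other values of l and the threshold, and report the spread.

The one-half figure rests on limited evidence, and laboratories have had mixed results. Confirm pairing in a subset by super-resolution or electron microscopy, since a long object could be one large stack. Do not assume that changing the dose or duration removes pairs. Skip the correction for whole-cell totals or directly resolved stacks.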